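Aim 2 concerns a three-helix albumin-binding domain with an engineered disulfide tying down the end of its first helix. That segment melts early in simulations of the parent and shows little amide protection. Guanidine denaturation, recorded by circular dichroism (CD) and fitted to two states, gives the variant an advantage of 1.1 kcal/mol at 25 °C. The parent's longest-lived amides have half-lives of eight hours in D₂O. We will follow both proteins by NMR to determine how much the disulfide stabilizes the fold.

Expectation. We will design for a core rate ratio close to one, with the sixfold slowing implied by CD as a probable maximum. Anchoring a loose helix can displace the titration without stabilizing the core, and a good two-state fit does not exclude this. Because precedent is sparse, we will apply no correction factor.

Acquisition. Both proteins will share one schedule of two-dimensional spectra, concentrated between 2 and 24 hours, with additional points at three and six days. Target rate precision is 5%. One-dimensional spectra in the first minutes will cover amides beside the disulfide, where changes may be greater. We will match the titration conditions and check for self-association.

Estimation. Protection factors will be calculated as PF = k_intrinsic/k_observed. After verifying EX2 behavior, we will estimate the global gain as RT ln(PF_variant/PF_parent) from the most protected core amides alone. Other sites will be tabulated individually.

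Follow-up. A gain well below the CD value will prompt tests for segmental stabilization, namely narrower amide lines, more helical chemical shifts and slower proteolysis.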